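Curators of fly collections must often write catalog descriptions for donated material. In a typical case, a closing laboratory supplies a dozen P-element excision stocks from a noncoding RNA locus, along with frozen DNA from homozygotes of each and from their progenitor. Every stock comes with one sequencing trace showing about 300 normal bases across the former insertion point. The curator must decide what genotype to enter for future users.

Conventional practice would enter "precise excision," yet these traces cannot detect an insertion or deletion of a few bases lying 1–2 kb away. Such lesions occur at an unknown rate and leave band sizes looking normal. Before using that label, sequence overlapping amplicons through the whole transcription unit and promoter, covering no less than 2 kb on both sides of the site. Align each stock with the progenitor to exclude existing variants, and repeat the PCR for any new difference. Until then, the entry should state that the site is intact and the flanks are unsequenced.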